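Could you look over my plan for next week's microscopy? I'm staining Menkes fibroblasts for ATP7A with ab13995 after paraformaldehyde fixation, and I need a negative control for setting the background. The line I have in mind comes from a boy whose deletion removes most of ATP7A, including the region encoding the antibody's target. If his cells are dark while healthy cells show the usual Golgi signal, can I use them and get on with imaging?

Yes, use that line as your negative control and start imaging. Darkness is misleading in lines with missense variants, some of which fail to stain despite having a normal amount of ATP7A on a Western blot. Your control has lost the DNA encoding what the antibody recognises, so it cannot make that target, and a blot would add nothing to this decision.

Fix and stain it together with the other coverslips, and keep the acquisition settings identical throughout. Take whatever fluorescence remains in the deletion cells as your background.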